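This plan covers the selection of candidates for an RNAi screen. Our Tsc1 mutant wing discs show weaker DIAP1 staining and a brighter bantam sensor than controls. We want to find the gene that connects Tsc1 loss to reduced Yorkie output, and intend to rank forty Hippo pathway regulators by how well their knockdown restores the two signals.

First establish that Yorkie output actually falls. Tsc1 loss hyperactivates TOR, which can reduce DIAP1 and bantam together, apparently bypassing Yorkie. Knockdowns that boost Yorkie might then restore both signals without identifying the cause.

Since evidence for this bypass is thin, test our mutants using ex-lacZ, fj-lacZ and a minimal Yorkie-dependent diap1 reporter, with yki RNAi confirming sensitivity. Check enhancer binding by chromatin immunoprecipitation if results disagree. Keep the Hippo shortlist if transcription declines. Otherwise, broaden the candidates to include apoptotic and post-transcriptional regulators, and describe hits as modifiers of DIAP1 and bantam.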